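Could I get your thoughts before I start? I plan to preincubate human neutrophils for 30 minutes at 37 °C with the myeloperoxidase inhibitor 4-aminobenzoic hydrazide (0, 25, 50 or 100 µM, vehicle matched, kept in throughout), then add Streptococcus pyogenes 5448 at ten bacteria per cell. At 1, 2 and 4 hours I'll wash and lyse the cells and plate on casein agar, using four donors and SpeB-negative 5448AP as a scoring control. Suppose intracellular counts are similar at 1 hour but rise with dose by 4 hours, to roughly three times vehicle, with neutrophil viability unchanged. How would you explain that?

Similar counts at 1 hour suggest that the neutrophils take up about the same number of bacteria at every dose, so the later gap points to what happens after ingestion. With viability unchanged, it isn't explained by different numbers of surviving neutrophils either. That fits the drug's target: myeloperoxidase uses hydrogen peroxide and chloride to make hypochlorous acid in the phagosome, and inhibiting it should let more streptococci survive.

Since the inhibitor stays in throughout, I did wonder whether it could be acting on the bacteria themselves. To produce your result, though, it would have to stimulate their growth, adding roughly one and a half doublings in three hours inside a neutrophil. There is no good reason to expect that. At 100 µM or less it is a negligible nutrient source, and S. pyogenes doesn't make haem or rely on a comparable haem peroxidase. If a hydrazide did affect the bacteria, it would much more probably slow them, which would lower the counts and shrink your effect. So I wouldn't let that change the interpretation.

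The time course will tell you how to word the finding. If counts fall in every group but fall less with inhibitor, you have slower killing. If they climb above the 1 hour value with inhibitor, the survivors are also multiplying. I'd express each donor's 4 hour count relative to their own 1 hour count and compare doses within donors. The casein plates will show whether the extra survivors are SpeB-positive or SpeB-negative, with 5448AP as your reference for no clearing.

I'd explain the result as dose-dependent loss of myeloperoxidase-mediated killing. The neutrophils ingest 5448 normally but control it less well, leaving about three times as many viable bacteria at 4 hours.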